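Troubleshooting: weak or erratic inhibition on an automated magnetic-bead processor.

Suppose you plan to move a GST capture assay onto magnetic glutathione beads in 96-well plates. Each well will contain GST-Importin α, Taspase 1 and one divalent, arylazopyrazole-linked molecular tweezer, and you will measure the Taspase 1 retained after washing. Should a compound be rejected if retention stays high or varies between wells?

Do not reject it yet. Most such tweezers stick to glutathione Sepharose, making pull-downs uninterpretable and probably concealing inhibitors, so check your magnetic beads too. Incubate bait-free beads and prey with solvent or each compound at assay concentration, then wash. Lasting yellow colour or compound-dependent prey retention disqualifies that compound's wells. Screen by fluorescence anisotropy instead: preincubate labelled Taspase 1 loop peptide with compound, titrate Importin α, and divide the apparent KD by the uninhibited KD. Because peptides may be easier to block, confirm hits on full-length protein without beads.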